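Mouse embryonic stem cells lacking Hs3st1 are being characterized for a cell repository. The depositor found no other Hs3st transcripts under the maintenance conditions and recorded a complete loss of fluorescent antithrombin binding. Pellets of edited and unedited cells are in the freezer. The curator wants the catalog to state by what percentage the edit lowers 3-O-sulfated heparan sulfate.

The 3-O-sulfate group occurs in several heparan sulfate motifs, and antithrombin binds only some of them. Write the total as T = V + H, where V is visible to antithrombin and H is hidden from it. Loss of staining shows that V is near zero but places no limit on H. Neither does qPCR, since products can be present when transcripts are undetectable. Reporting complete depletion thus assumes H = 0, when the true fall in T might be only about a quarter. That magnitude is weakly established and must be determined for each line.

Finding T requires counting motifs chemically, and each step follows from that need.

1. The chains must be freed and losses tracked. Incubate about four million cells of each genotype with protease, introduce a carbon-13 recovery standard, and follow with anion exchange and desalting.
2. Standards should experience the same cleavage as the sample. Introduce carbon-13 3-O-sulfated oligosaccharides representing several motifs, digest with heparin lyases I and II, and only then supply labeled disaccharide standards.
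3. Many 3-O-sulfated sites resist cleavage beyond tetrasaccharides. After 2-aminoacridone derivatization, acquire LC-MS/MS data for these as well as disaccharides.
4. A native fragment and its labeled twin share a response factor k. Their peak areas are k × n and k × s, where n is the unknown amount and s is the standard added. Dividing cancels k, giving n = s × (native area / standard area).
5. Samples differ in yield. Check recovery, express each 3-O-sulfated species as a share of measured heparan sulfate mass, and sum the shares to estimate T. Also compare N-, 2-O- and 6-O-sulfation for wider changes.

The percentage reduction is 100 × (1 − T in edited cells / T in unedited cells). Calculate it for each species too, since one can vanish while the others hold steady. The catalog should name the lost structures and note that those outside the panel were not measured. Users who see normal behavior in these cells can conclude only that the lost structures are dispensable.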